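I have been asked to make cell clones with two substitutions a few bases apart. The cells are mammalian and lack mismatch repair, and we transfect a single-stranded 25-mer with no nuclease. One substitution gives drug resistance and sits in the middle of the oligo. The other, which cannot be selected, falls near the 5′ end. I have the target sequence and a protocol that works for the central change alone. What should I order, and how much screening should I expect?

My first thought is to write in both changes and let selection do the rest. But resistance only tells me that the middle arrived. The first six to eight nucleotides seem to be cut off after annealing, so most colonies would lack my outer change.

Could I cap the 5′ end? An endonuclease would simply cut past the cap. Any cut between my two changes separates them, so the protection belongs in that stretch, starting right at the base I want to keep.

I will call that position k and leave it as ordinary DNA. The three linkages from k to k+3 will be phosphorothioate, and the rest phosphodiester. Sliding the block inward would expose bonds beside the mutation. The selectable base, at position 13, will be a locked nucleic acid.

The support for this comes from one locus and one outer position, so I will pilot protected and unprotected oligos together. I will compare resistant colonies per cell multiplied by the fraction carrying both changes. A 5′ mismatch lowers yield, so I need extra plates. If retention is at least 70%, sequencing ten colonies should give me five good clones.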